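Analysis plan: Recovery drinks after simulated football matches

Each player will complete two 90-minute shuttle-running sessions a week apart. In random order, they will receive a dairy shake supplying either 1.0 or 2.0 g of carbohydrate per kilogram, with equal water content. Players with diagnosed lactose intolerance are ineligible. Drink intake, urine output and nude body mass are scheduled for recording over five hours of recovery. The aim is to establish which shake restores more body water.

Weigh every stool under both conditions and subtract its water in the primary outcome:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Eligible players may still malabsorb the stronger shake after exercise, so bowel losses cannot be assumed equal and could erase or reverse a urine saving.

We will enter zero when no stool is passed and plot each player's difference between shakes, since a few cases of diarrhoea can dominate the mean. A ranking will be reported only if it holds for fractions from 0.75 to 0.90.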